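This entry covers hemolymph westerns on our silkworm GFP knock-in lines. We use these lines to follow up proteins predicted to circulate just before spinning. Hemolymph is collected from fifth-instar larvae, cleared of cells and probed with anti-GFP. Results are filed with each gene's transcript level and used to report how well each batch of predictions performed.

The customary single bright control conceals how many circulating fusions a blot misses, possibly half or more. That estimate comes from limited fly data, so measure ours.

1. Blot at least five comparably tagged, proven circulating proteins alongside the candidates, matching abundance, size and processing, because easy controls inflate sensitivity.
2. Calculate the fraction detected, s, keeping blanks in the total, because 1 − s estimates false negatives.
3. Compare confirmations among N candidates with N × s, because even perfect predictions yield only about that many.
4. Mark blanks inconclusive regardless of expression, because transcript levels may not predict misses.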